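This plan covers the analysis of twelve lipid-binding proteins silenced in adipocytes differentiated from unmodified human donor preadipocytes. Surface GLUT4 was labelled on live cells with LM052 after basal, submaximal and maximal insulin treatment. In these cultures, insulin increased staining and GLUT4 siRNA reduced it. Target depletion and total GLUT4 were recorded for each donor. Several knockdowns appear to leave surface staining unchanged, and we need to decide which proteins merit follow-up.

Candidates will be ranked directly on these measurements. For each donor and dose, we will divide knockdown signal by non-targeting signal, then report mean ratios with confidence intervals alongside total GLUT4. Comparison against a parental line is needed when a tagged reporter supplies the readout, since it may miss effects on native GLUT4. Our cells are unmodified and the antibody detects their own transporter, so that concern does not apply. Well-depleted targets with narrow intervals around one will be reported as having no detectable effect and given low priority.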